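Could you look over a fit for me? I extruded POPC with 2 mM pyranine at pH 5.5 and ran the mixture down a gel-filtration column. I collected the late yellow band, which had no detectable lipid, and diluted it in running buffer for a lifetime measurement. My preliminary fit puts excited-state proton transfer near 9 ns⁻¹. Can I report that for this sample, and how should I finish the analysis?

The usual approach is to treat pyranine as dye in bulk water, which can overestimate its rate nearly twofold when it is trapped in small POPC vesicles. Interaction with the inner leaflet is the likely, though unproven, reason. Your sample is the late, lipid-free band, however. The vesicles eluted ahead of it, leaving your dye with no membrane to interact with. The bulk interpretation is right, and 9 ns⁻¹ is what you should expect.

Finish with the standard analysis. Use the protonated form's emission at 440–470 nm, excited near 400 nm. Fit the early decay by convolving your model with the instrument response, and leave the rate free around its present value. Keep the recombination tail out of that estimate, since it would make transfer appear slower. If you want to inspect the tail, multiply the intensity by exp(t/5.5 ns) and plot it on log-log axes. Three-dimensional diffusion gives a late slope near −3/2, though buffer can distort it.

Report your fitted value as the rate for free pyranine in running buffer.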